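What harm can there be in lifting cells off a dish? Take a fluorescent sensor for the signalling protein TC10. Detach the cells with trypsin and it falls from nearly full activity to baseline, so proteins that should turn it down appear useless.

Or take muscle precursors given DNA while in suspension. Many stay rounded and few fuse into fibres, possibly because detachment and the concentrated delivery polymer stress them. Adding more cells doesn't help. Both times, the procedure takes away what you came to see.

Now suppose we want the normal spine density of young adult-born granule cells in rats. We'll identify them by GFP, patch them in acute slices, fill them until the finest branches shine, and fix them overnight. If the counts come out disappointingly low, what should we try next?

Again we are disturbing live cells before looking, and disturbed cells can remodel. Our slicing and patching stand where detachment stood, and we could wrongly call these neurons poorly connected. You may remember that slicing adds spines in CA1. Yet young mouse granule cells, brightly filled, can fall about 45% below perfusion-fixed density. Retraction is a possible explanation, and in rats the loss itself is only a suspicion.

More dye can't reveal a spine that has gone. Instead, count age-matched cells after perfusion fixation, and unpatched GFP cells in your slices. A deficit in unpatched cells would implicate slicing or fixation, and a further drop would implicate patching or filling. Meanwhile, report treatment effects as ratios within one preparation, because in mice those seem to survive better than raw densities.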